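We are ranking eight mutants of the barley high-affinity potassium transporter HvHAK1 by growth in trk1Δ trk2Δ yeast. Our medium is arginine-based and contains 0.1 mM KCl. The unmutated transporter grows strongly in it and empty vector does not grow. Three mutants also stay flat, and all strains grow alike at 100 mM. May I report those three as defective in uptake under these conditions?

Yes, you may. Low potassium misleads when even the working protein cannot rescue, as with hERG, which needs about 5–10 mM, just below the host's own growth threshold. Your high-affinity transporter already separates cleanly from empty vector at 0.1 mM, so keep that concentration.

Rank the mutants by the slope of ln(blank-corrected OD) against time, relative to both controls. Normal growth at 100 mM argues against toxicity in the three that failed. Because rescue conditions do not always transfer between labs, state your medium and check both controls in each repeat.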